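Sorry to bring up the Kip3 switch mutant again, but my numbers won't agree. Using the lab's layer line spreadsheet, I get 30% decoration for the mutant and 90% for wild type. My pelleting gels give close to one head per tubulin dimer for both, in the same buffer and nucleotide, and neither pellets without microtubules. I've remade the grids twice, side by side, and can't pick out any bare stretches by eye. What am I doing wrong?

Probably nothing at the bench. With repeatable grids and saturated pelleting, I'd first suspect the conversion from layer line strength to occupancy. The 80 Å signal depends on how well ordered the heads are as well as how many are bound, so a switch mutant that binds fully but wobbles can read as poorly decorated, even after normalising to the 40 Å line.

Check what the spreadsheet calculates, too. Intensity scales roughly with occupancy squared, so a threefold drop in intensity means only about a 1.7-fold drop in amplitude. Compare similar defocus, segment lengths and protofilament numbers, with bare microtubules as the baseline.

The most direct test uses your existing images. Align and sum segments without selecting for decoration, average along the axis and scale on the tubulin wall. Integrate the density outside the wall, widely enough to include smeared heads, then calculate (mutant − bare)/(wild type − bare). This is approximate, so judge it against the spread among wild-type grids. A value near one with your weak line indicates mobility. A low value suggests vacancies, although very mobile heads can also be missed. Classifying individual sites in identically processed reconstructions may help, but can count mobile heads as empty sites.

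The other real possibility is that the mutant comes off during grid preparation. Scattered vacancies are hard to see, so the lack of bare stretches doesn't exclude this. If the density is low, keep 10 to 20 µM free motor in the final drop, skip any washes, and see whether it rises.

If that remains unclear, compare labelled motors by TIRF. Meanwhile, report pelleting as binding and the layer line as ordered decoration. The gap may be your mutant's phenotype.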